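Molecules can be abundant yet look rare when the feature used to detect them is covered. In chemically fixed brain, antibodies against the reporter protein GFP can light up neurons while barely marking astrocytes that also contain it. Fixation probably hides the binding sites, and heating the sections improves detection. Uneven visibility can thus imitate uneven distribution.

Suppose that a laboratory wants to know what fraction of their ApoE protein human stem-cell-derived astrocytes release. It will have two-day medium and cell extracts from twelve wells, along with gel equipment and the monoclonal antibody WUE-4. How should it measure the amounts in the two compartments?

Any comparison through one binding site assumes that the site is equally available everywhere, and shortchanges the compartment where it is not. Medium could be the counterpart of the dimly stained cells, making release look too low.

In liver cultures, secreted ApoE can carry much more of the sugar sialic acid than cellular ApoE, and WUE-4 under-detects that form, possibly through an obstructed site. For astrocytes this is a suspicion to test. Heating is no remedy, since the bias survives denaturing gels.

Lyse in 1% Triton X-100, then incubate equal portions of both medium and lysate with the sugar-removing enzyme neuraminidase or buffer alone, starting with one hour at 37°C. Blot them together. A larger gain in medium would confirm the bias. Scale the digested signals to the whole well, and divide medium by medium plus lysate.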